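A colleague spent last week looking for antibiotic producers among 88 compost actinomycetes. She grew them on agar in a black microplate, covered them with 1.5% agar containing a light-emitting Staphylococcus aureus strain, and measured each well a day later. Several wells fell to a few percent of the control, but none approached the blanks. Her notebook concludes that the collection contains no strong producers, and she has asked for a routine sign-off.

The reporter was set in agar, while the instrument summed each entire well. A poorly diffusing antibiotic can kill the centre yet spare a luminous rim, so those dim wells may hold strong producers. Before signing off, I would repeat the plate with 100 µL of reporter in nutrient broth per well, at 5 × 10^5 CFU/mL, alongside known producers and nonproducers. Read at 24 and 48 hours. Accept only signals at or below the blank mean plus four blank standard deviations, because competition alone can cause partial dimming.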